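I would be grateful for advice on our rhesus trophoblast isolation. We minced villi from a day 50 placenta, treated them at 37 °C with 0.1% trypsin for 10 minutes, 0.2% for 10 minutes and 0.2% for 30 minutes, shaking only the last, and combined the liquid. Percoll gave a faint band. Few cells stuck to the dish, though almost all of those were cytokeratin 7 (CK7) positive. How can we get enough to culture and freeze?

Keep digesting the leftover villi for five more rounds, and make your stock from those alone. Most of your usable trophoblasts were probably still in the tissue.

For each extra round, shake in 0.2% trypsin for 30 minutes at 37 °C, let the pieces sink, and draw off the supernatant, adding serum to 10%. Pellet and combine these five collections, strain through gauze and nylon mesh, and spin on 30%/65% Percoll for 20 minutes. Wash the band, then seed on collagen or freeze in 10% DMSO. Expect a much larger harvest, with little stroma once plated.

Your CK7 result may be misleading, since early cultures can consist largely of cells that also express vimentin. Next time, stain both pools for both markers and nuclei at 24 hours. Subtract double-positive cells from CK7-positive cells, divide by total nuclei, and look for 0.90 or higher.

This schedule has not been widely tested. Whenever you change trypsin lots, check purity, yield, attachment and thaw survival round by round.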